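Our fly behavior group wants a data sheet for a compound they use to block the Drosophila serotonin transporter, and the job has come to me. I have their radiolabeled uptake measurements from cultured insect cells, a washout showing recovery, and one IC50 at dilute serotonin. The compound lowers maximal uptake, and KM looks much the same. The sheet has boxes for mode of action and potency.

I cannot fill in either box yet. Suppressed uptake gives loose KM estimates, so a real decrease could be sitting inside those error bars. If this carrier returns outward slowly, abundant serotonin will leave it mostly facing the cytoplasm, and a compound favoring that shape could become around three times as potent. Evidence for that size is slim, and the fly protein may have a different slow step, so I need to test it directly.

I will take the fly transporter's own KM and run complete inhibitor dilutions at 0.05, 1 and 5 times that value. They will share one batch of cells, the original preincubation, and an uptake time in the linear range.

Then I will divide the IC50 at the lowest serotonin concentration by that at the highest. My landmarks are roughly 0.2 for competitive, 1 for pure noncompetitive, and 20 for uncompetitive inhibition. A ratio near 3 whose confidence interval excludes 1 would suggest mixed inhibition leaning uncompetitive. Each potency on the sheet will have its serotonin concentration beside it.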